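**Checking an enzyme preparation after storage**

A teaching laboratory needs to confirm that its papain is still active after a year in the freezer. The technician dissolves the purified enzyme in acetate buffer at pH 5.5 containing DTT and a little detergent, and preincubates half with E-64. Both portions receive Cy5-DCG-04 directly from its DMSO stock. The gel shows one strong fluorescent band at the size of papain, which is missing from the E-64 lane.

This result can be accepted as it stands. The standard probe is an ethyl ester, which can give mostly nonspecific bands when scarce proteases are sought among the many proteins of a detergent extract. Such samples can benefit from first hydrolysing the probe to its free acid. Here the enzyme is purified and plentiful, so there is no crowd of other proteins to obscure it. Loss of the band with E-64 confirms labelling at the active site. Report that the preparation contains active papain, and continue using the probe directly from stock.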